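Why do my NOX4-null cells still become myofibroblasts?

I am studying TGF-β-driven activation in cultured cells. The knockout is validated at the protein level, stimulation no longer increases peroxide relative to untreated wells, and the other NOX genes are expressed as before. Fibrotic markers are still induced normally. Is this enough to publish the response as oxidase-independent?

The usual approach is to confirm protein loss, plot peroxide as fold change and check the paralogues, but none of these shows that oxidase output fell. A knockout with no TGF-β response can have higher resting H₂O₂ than its control. NOX1 may maintain it at constant expression, accompanied by more of the shared subunit p22phox.

1. Most importantly, replot your data as H₂O₂ / (mg protein × hours) for both genotypes, with and without stimulus. Two high knockout values suggest another source.
2. Measure p22phox and the other partners, including NOXO1, NOXA1 and RAC1, and confirm changes on a blot.
3. Transfect the knockout with siRNA against NOX1 or another detectable candidate. Look for loss of both peroxide and marker induction.
4. Confirm with single and double knockdowns in unedited cells and another line.

Reports conflict, and p22phox has not been shown to cause the extra output, so test this in your system. Independence is only worth proposing if the markers still rise when output is demonstrably low.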